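Dear student,

When does a repeated result deserve your trust? Neuroscientists ask which layer of an artificial network best resembles a brain region's response to sounds. Fresh listeners give much the same answer, but another measure of resemblance can pick another layer, because one measure reweights the network's features and the other doesn't.

Biochemists watching two kinds of vesicle fuse can likewise get reproducible fluorescence that weakens sharply when the probes change sides. Stray dye transfer and repeated fusion by a few vesicles are possible explanations. In both fields, replication preserves a choice on which the answer depends.

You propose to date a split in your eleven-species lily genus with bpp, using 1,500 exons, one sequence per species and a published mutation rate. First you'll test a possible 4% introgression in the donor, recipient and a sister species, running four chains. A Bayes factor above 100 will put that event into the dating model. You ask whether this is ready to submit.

Not yet, because all four chains inherit the same decisions. Their agreement measures computational noise and leaves out whatever those decisions contribute. Your trio corresponds to one probe arrangement, and your single-event model to one measure of resemblance, although the mechanisms differ. The event may look more certain than it is, and your dates would inherit that confidence.

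With one sequence per species, decisive support for a few percent can appear or disappear as species and other gene flow are added. Start the eleven-species runs first, splitting the loci into random halves to cut the cost. Meanwhile, try other trios, and sets of about five containing the lineages involved in major gene flow elsewhere. Fit the larger sets with and without those events. Accept your event only if support persists throughout. Otherwise call it unresolved, and report dates both with and without it.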